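Anyone testing a new light-driven ion pump in frog egg cells would naturally assume that a tag tolerated by related pumps is safe. Yet even a small one on the protein's tail can silence its current, possibly by obstructing it or keeping it from the cell surface. A label's good record with one protein is no warranty for the next.

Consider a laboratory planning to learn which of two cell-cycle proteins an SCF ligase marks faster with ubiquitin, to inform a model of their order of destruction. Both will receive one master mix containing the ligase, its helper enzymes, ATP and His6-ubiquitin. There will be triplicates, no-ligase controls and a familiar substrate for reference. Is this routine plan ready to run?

That ubiquitin carries six extra histidines, and the familiar substrate can no more vouch for them than a tolerant pump can for its relatives. Although this tag rides on a shared ingredient, it too can be selective, strongly suppressing modification of one substrate while sparing another. The evidence is limited and the mechanism unresolved, but the faster protein could appear slower in all three replicates, reversing the model's order.

The plan needs one substitution: untagged ubiquitin, at about 75 µM. Follow each protein with its own antibody, and compare how quickly its unmodified band initially disappears, relative to the no-ligase control. Any sluggish result obtained with tagged ubiquitin should be repeated untagged before it enters the model.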